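A hasty reader would discard a tumour self-antigen that raises no detectable killer T cells ten days after vaccination. Yet that date suits the response to the vaccine's carrier virus, and the antitumour response can grow for weeks. Similarly, fly brains in high potassium seem barely to activate their genes at the hour that suits stimulation by light, but respond well by ninety minutes. Both are judged on a faster process's timetable.

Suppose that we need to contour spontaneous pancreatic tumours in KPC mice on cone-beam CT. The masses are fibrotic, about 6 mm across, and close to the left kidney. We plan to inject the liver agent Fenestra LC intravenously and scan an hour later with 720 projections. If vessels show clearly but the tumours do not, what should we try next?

Here too, a sluggish target gets one early reading, at which lateness and inability look alike. The vessels correspond to the prompt antiviral response and the poorly perfused tumour to the lagging one. Abandoning the agent would underestimate its uptake, and extra projections would not supply the missing contrast.

Fenestra LC does accumulate in these tumours, although the evidence is limited and the mechanism unknown. Rescan the same mice about 24 hours after injection. Expect a patchy mass, in places as bright as liver, and distinguish it from liver and spleen by shape and position. Include its dim regions in the contour, and confirm the location by ultrasound.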